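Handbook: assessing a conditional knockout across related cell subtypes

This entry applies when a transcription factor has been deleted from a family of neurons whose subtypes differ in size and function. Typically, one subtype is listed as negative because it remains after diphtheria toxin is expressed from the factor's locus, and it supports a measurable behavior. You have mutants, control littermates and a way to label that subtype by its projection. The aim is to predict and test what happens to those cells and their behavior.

1. Measure expression in the surviving subtype before predicting anything. This step matters most, because ablation reduces a continuous quantity to life or death. A cell may make too little toxin to die and still make enough factor to rely on. Retrogradely label control cells, run fluorescent in situ hybridization, and calculate mean intensity minus background for each. Include knockout tissue to reveal nonspecific signal. If sensitive assays show no expression, expect no direct effect.

2. Order the subtypes by expression and list the traits that follow that order. These are the likeliest to respond. Other properties, such as stratification or firing, may hold steady.

3. State the direction. If the target expresses the factor, predict that it moves toward the low-expression end along with its relatives. The lowest subtype can pass beyond its normal range, so it is unsafe as an unaffected control. Expect partial shifts that leave subtypes recognizable.

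4. Log each cell's position and compare matched regions, because expression can vary across a tissue. Check whether the regions that normally express most also change most.

5. Verify identity by stratification and markers. An unusually small cell may be the phenotype, and discarding it as mislabeled would hide the effect.

6. Grade the behavior, because a weakened circuit can still pass a yes-or-no test. For photoentrainment, record three weeks of wheel running in a 12:12 cycle at 100 lux and analyze the final eight days. Expect a lower chi-square periodogram peak, earlier and more variable onsets, and a higher ratio of light-phase counts to total counts. Period and overall activity should stay similar.

7. Count the cells, so that loss is not confused with altered properties.

8. Limit your claims. Support comes from small samples and a single factor, and sublethal toxin expression is inferred, so obtain effect sizes from a pilot. Attributing the outcome to gene loss in the target itself requires projection-restricted deletion.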